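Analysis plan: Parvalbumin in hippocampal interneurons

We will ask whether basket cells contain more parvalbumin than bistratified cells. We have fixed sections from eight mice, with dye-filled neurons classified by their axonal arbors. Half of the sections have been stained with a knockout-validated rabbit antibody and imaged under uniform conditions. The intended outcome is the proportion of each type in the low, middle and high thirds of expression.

Each intensity arises from both the protein present and the fraction of it that the antibody can bind. That fraction may differ between interneuron types, so even a specific antibody could misorder them in all eight mice. We will therefore confirm the order before forming thirds.

The remaining sections will receive the rabbit antibody together with a guinea pig antibody, preferably recognizing another epitope. Controls will comprise titrations, single-antibody stains and reversed fluorophores.

Within masks drawn from the dye fill, we will measure background-subtracted means A and B. For clearly labeled cells, we will plot d = log2(A/median A) − log2(B/median B) by type and soma size, using within-field medians from fields containing both types. Mice will be the replicates. One unit between types represents a twofold discrepancy.

We will cross-tabulate the thirds assigned by each antibody and repeat the comparison with each. An expression claim will require matching directions and a discrepancy that is small relative to the effect. Failing that, we will report each reagent's labeling separately and leave abundance unresolved pending antibody-independent evidence.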